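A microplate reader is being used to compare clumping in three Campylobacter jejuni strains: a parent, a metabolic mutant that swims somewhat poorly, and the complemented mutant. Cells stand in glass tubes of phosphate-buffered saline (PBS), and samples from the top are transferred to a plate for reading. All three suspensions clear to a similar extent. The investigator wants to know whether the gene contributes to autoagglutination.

These readings arise because cells stick together, with the help of their flagella, and sink out of the sampled layer. A population with only partly impaired flagella can clear as fully as its parent in PBS or plain broth, whichever instrument reads the samples.

Change the suspension medium to Mueller-Hinton broth containing 0.002% Tween-20. Prepare triplicate 5 mL suspensions of each strain, plus an aflagellate control, at a cuvette-equivalent OD600 of 1.0. Remove the top 1 mL immediately, leave the glass tubes still in air at room temperature, and remove another 1 mL at 24 hours. Read equal well volumes against the same medium. Percent autoagglutination is 100 × (initial OD − later OD) / initial OD.

A partial defect places the mutant between parent and control, and complementation should restore settling. By 48 hours, the mutant may have caught up.

Evidence for this recipe is limited to one gene, so pilot it beside PBS and plain broth and report all three. Equal clearing in one medium does not establish normal flagella.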